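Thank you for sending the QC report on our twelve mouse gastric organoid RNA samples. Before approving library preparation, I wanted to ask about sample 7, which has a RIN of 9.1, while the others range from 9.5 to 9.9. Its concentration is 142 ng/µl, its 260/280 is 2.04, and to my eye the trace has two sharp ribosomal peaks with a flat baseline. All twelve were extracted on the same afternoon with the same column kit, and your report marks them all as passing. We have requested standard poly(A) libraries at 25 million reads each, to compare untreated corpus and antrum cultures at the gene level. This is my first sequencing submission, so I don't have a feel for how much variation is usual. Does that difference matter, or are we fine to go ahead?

You are fine to go ahead with all twelve. A RIN of 9.1 indicates excellent RNA, comfortably above the 7 or 8 usually requested for poly(A) libraries, and a spread of 9.1 to 9.9 is normal for samples extracted together. The sharp peaks, flat baseline and 260/280 of 2.04 are what we hope to see, and 142 ng/µl is ample. Sample 7 needs no re-extraction or special treatment in the analysis.

Your requested 25 million reads per sample is also well suited to a gene-level comparison of corpus and antrum cultures.

When you approve, ask for all twelve to be prepared in one batch and sequenced in one pool, so that processing differences cannot be mistaken for regional ones. Please include a sample sheet listing region, source mouse or organoid line, and passage. If corpus and antrum cultures came from the same mice, note the pairing, since using it in the analysis can improve your power to detect differences. Keep any spare RNA at minus 80°C for follow-up qPCR.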